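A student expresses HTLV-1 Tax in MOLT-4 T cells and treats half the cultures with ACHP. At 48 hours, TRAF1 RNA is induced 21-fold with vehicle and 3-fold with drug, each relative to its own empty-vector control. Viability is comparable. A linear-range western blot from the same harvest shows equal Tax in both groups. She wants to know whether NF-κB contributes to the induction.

Target induction depends on how much Tax is present and how effectively it signals. Blocking NF-κB can reduce both, because the pathway stabilizes Tax in T cells. Isolating signaling therefore requires equal Tax protein. Subtracting baseline gives retained induction = (inhibited fold change − 1)/(uninhibited fold change at equal Tax − 1).

Depletion is not seen consistently across labs and should be checked in each experiment. Her blot excludes it, so the vehicle cultures already supply the denominator: (3 − 1)/(21 − 1) = 0.1. The ordinary comparison stands and supports an NF-κB contribution.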